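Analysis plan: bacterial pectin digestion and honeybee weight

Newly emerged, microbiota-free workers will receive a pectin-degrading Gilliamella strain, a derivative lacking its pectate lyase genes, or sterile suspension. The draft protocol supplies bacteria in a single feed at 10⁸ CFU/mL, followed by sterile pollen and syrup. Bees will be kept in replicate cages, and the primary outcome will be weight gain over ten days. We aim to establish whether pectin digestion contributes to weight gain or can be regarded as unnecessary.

Rationale. Equal gains after the concentrated feed will not be sufficient for a negative conclusion. E. coli fatty acid degradation mutants rear Aedes aegypti as successfully as their parent from about 10⁸ CFU/mL, yet produce fewer adults from about 10³ CFU/mL, even when bacterial growth and colonisation are normal. Since a comparable dependence on dose is possible in bees, we will add a dilute feed before considering further physiological measurements.

Groups. Parent and mutant will each be given at 10⁸ and approximately 10³ CFU/mL, concurrently and in equal volumes. All cages, including uninoculated controls, will receive the same ration from one pollen batch.

Dose checks. Every suspension will be plated. The dilute concentration is provisional for bees. If the parent does not reliably colonise and support weight gain there, we will increase it in steps and adopt the lowest concentration at which it does.

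Primary comparison. Within each dose, we will estimate mean gain with the parent minus mean gain with the mutant, with a 95% confidence interval and the cage as the experimental unit. The smallest loss of biological interest will be fixed before any bees are weighed.

Bacterial counts. Viable bacteria will be counted in the feed and in dissected guts at both doses. If the mutant is less abundant, we will examine its growth and establishment before attributing lighter bees to reduced pectin digestion.

Confirmation. Any deficit will be retested with a complemented strain. A deficit seen only after the dilute feed, with normal gut counts, will also lead us to include that feed in later mutant screens.

Decision rule. A wide interval spanning both zero and the preset loss will be reported as inconclusive. We will describe pectin digestion as unnecessary, at the stated doses and on this diet, only if the intervals at both doses exclude that loss.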